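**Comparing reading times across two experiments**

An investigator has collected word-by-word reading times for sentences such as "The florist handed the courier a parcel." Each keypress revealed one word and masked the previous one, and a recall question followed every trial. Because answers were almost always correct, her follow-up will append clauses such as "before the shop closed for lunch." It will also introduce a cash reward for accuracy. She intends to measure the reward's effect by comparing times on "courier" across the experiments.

Each keypress time reflects both the visible word and the pace adopted for the whole sentence. In longer sentences, unchanged words can take roughly a quarter less time, even though the additions come later and recall is harder. Her comparison would therefore confuse reward with length at every word.

She should randomly assign new readers to reward or no reward, give both groups the extended sentences, and compare their log reading times. Evidence for the size of the length effect is limited. Adding a randomized, unrewarded short-sentence group would measure it in her materials.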